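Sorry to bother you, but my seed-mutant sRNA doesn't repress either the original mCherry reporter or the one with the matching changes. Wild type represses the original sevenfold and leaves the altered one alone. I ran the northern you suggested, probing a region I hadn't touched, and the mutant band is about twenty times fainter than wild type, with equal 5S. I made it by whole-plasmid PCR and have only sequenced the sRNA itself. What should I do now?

Send the mutant plasmid for whole-plasmid sequencing, with its parent alongside. A twentyfold drop in sRNA could easily explain the failed rescue, so your pairing model is still in good shape, especially as the altered reporter escapes the wild type. Most likely the seed changes have destabilised the RNA, but whole-plasmid PCR can also damage the promoter or origin, and that is the cheapest thing to rule out. Your existing read may already cover the promoter, so look there today.

If you find a stray mutation, try a sister clone or move the verified sRNA insert into backbone that hasn't been through PCR. Check the level by northern before repeating the assay.

If the plasmid is clean, I'd redesign. Compare the two sRNAs in RNAfold, looking for a disrupted stem or terminator, and check whether you altered a likely Hfq-binding site or created an exposed AU-rich stretch that could invite cleavage. Also see whether you changed the first few transcribed bases, which can reduce initiation. Make two or three new mutants in parallel, each with one or two G-C swaps at positions that are unpaired in the free sRNA and central in the duplex. Blot them first, and build matching reporters for those within about twofold of wild type.

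A rifampicin chase, sampled over about 20 minutes, would distinguish faster decay from poorer transcription, but you don't need it to move on, and the faint band will make it awkward.

If every seed change lowers the level, express the mutant from a stronger promoter or turn the wild type down until the bands match, then compare them on both reporters. Equal amounts with opposite reporter preferences would be convincing. Failing that, a gel shift with the four combinations of in vitro transcripts tests the pairing without the stability problem.

And it's no bother. That northern has saved you from abandoning a target that is probably real.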